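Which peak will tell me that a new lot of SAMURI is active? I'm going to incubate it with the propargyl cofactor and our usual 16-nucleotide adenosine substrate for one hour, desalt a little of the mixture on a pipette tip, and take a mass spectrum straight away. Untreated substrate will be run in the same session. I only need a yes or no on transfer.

Best answer: Look for the substrate mass plus 38 Da, the ordinary increase when a propargyl group replaces a hydrogen.

There is a circumstance in which that number misleads. Short RNA carrying this adenosine N3 modification reads +28 Da after denaturing gel purification, although it still clicks. It is also sensible to look for that lighter form after storage or a long incubation, since the respective roles of workup and time are unresolved. You, however, are measuring the reaction mixture immediately after one hour. At that stage the product is +38 Da, and your activity check needs no extra steps.

Deconvolute both spectra, confirm that the untreated substrate matches its calculated mass, and subtract that mass from the product's. Desalt the two samples equally well, as you would for any oligonucleotide, because a potassium adduct also adds about 38 Da. Some remaining substrate simply means that the reaction is incomplete.

If a clear +38 Da species appears in the reaction and is absent from the control, record the lot as active and start using it.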